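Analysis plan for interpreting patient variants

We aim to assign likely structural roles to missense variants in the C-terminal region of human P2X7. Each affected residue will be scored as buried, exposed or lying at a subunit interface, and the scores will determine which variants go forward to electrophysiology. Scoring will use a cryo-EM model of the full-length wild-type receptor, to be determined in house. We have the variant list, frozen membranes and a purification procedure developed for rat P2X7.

Cytoplasmic density in human P2X7 maps depends on the cholesteryl hemisuccinate (CHS) supplied at extraction. The rat level of 8 mM can yield good extracellular and transmembrane density while leaving our variant positions unresolved. We will therefore solubilize in 40 mM dodecyl maltoside with 17 mM CHS.

As the minimum requirement is unknown, scoring will wait until 3D classification confirms a class containing the cap, anchor and ballast. If intact protein yields mostly incomplete particles, we will reassess CHS before labeling any variant site as disordered.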